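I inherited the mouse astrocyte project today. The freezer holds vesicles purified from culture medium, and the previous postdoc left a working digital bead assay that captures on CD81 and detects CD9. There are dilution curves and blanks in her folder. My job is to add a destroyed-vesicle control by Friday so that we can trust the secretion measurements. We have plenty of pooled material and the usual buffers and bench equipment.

My first instinct is to reach for Tween-20, but what does a bead actually need to light up? It only needs CD81 and CD9 on the same bit of membrane. Mild lysis probably makes more of those bits, so even at 15% I could end up with close to triple the signal. I need the two proteins to part company, and long sonication is the better bet.

I'll aliquot one pool, add no detergent and keep everything on ice. Twenty minutes is my working guess. That figure is only thinly supported, and for plasma vesicles with CD63 detection, so I'll run 0, 5, 10, 20 and 30 minutes on our sonicator. Every sample well gets the same input, with blanks alongside.

Then I'll take average enzymes per bead and plot (treated − blank)/(untreated − blank) against time. Wherever it first bottoms out near zero is my protocol. Could I simply be wrecking the epitopes? I'll measure each protein on its own to check that both are still there.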